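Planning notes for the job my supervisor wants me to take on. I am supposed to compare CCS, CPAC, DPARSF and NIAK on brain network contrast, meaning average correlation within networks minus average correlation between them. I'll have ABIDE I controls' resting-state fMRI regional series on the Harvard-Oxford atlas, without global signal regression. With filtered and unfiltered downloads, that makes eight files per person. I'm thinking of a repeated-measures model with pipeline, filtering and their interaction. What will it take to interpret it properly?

Two of my eight files are NIAK's, and they contain the same data. In this ABIDE I release, its "filtered" regional series without global signal regression are not band-passed and equal its unfiltered ones. CCS, CPAC and DPARSF really do differ between variants. My model would read NIAK's duplicates as a filter effect of exactly zero, diluting the average effect and creating a spurious interaction. Comparing only the filtered files would confound pipeline with filtering.

First, I'll document this for a few people on my one atlas. I'll calculate max|filtered − unfiltered| for every pipeline, where zero means the option changed nothing.

Second, I'll plot spectra with each site's repetition time. Equality alone can't tell me whether both copies were filtered or neither was. For a 0.01–0.1 Hz band, I want a sharp drop above 0.1 Hz. Mostly slow signal is normal anyway, and weak power at the very bottom can reflect drift removal. Then I'll confirm the duplication across my sample.

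Third, I'll compare all four pipelines on unfiltered series, recording the gaps before and after that switch. If my supervisor wants all four filtered, I'll first try applying one filter myself.

Fourth, I'll refit the pipeline-by-filter model without NIAK. It is still worth fitting, because among the other three, filtering matters about as much as pipeline choice in some networks.

Fifth, I'll turn to the biggest difference. Filtering lifts contrast only slightly in these data, and unfiltered NIAK remains near zero while the others reach roughly 0.05–0.25, depending on atlas. What produces that gap is unsettled. I'll check region ordering and alignment, then change nuisance regression, high-motion frame removal, slice timing, intensity normalization and registration one by one.

I'll deliver a four-pipeline unfiltered comparison and a separate three-pipeline model of filtering.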